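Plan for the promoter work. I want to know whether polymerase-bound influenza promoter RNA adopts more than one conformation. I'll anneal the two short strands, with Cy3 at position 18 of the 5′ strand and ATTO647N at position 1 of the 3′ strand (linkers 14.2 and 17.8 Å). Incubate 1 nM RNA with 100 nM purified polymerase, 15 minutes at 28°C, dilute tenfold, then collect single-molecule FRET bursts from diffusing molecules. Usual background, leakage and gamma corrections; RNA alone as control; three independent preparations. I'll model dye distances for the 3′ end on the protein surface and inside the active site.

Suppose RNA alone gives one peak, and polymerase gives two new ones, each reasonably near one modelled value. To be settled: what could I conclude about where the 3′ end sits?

If I follow one RNA molecule, it first spends 15 minutes with a hundredfold excess of polymerase. Its 5′ end hooks into its pocket, the distal duplex stays paired, and the single-stranded 3′ end can explore the protein. With no nucleotides present, it cannot be copied or driven into elongation.

Then comes dilution to 100 pM RNA and 10 nM polymerase, and a wait in the chamber. Could it fall off? Promoter binding is tight, around nanomolar or better, and the protein remains in excess, so I expect most to stay bound. Released duplex would also return to the RNA-alone position, and a lone donor strand would show no transfer. Neither readily explains two new peaks.

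Finally, it crosses the laser spot for about a millisecond. If its tip is in the active site, ATTO647N may be hemmed in, so I wonder whether orientation could masquerade as distance. But Cy3 sits at the far end of the duplex on a flexible linker and should keep appreciable mobility. With one dye free and the other completely fixed, the orientation factor lies between one third and four thirds, changing the inferred distance by at most about 12%. Cy3 stacking could widen that range, but likely errors are roughly several ångströms. Mimicking two well-separated peaks, each near its prediction, would need strong, persistent alignment and a coincidence. Even then, the dye would be reporting two different environments. Anisotropy measurements would tighten the distances, but I doubt they would change the assignment.

So I would conclude that the bound promoter adopts at least two conformations, each lasting about a millisecond or longer, most likely with the 3′ end on the surface in one and in the active site in the other. The locations are model-supported assignments, since one distance cannot uniquely fix a position, and the histogram alone doesn't show that individual molecules switch between them.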